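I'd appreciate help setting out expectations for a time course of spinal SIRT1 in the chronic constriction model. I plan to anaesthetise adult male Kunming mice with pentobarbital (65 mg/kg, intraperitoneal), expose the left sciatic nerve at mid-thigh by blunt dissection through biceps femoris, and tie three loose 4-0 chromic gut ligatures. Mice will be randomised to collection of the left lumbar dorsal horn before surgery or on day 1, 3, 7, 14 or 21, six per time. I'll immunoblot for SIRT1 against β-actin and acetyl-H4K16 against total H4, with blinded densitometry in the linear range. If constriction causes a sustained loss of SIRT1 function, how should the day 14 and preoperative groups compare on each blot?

SIRT1 removes the acetyl group from H4K16, so a sustained loss of function should let that mark accumulate. Normalising to total H4 makes this a measure of acetylation independent of histone recovery.

Since the preoperative mice have no operation, could the anaesthesia and dissection produce the difference themselves? They would have to alter dorsal horn SIRT1 for two full weeks. A single pentobarbital dose clears within roughly a day, and the sensitisation from an incision and blunt muscle separation largely subsides over several days, whereas the ligatures keep injuring the nerve. Surgery could contribute on days 1 and 3, where shams would help attribution, but it is unlikely to change the day 14 comparison.

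At day 14, expect a lower SIRT1 to β-actin ratio than before surgery, provided the loss of function reflects loss of protein, as opposed to inhibition of an unchanged amount. On the second blot, expect a higher ratio of acetyl-H4K16 to total H4, with total H4 itself roughly unchanged.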